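Dear student,

A hasty reader, seeing divisions crowded near the root of a cell family tree, would conclude that the cells grew very fast. But if the branching was fixed by crude clustering and only the dates were fitted, that speed can be false. Possibly the model, unable to move misplaced cells, moves the dates instead.

Chemists meet something similar when plastics soak up pollutants. A single exponential pinned at zero can accommodate an early burst only by raising its rate constant. It may look convincing while ranking two materials backwards. Each fit bends where it is allowed to, because it is wrong where it is rigid. That brings me to your plan.

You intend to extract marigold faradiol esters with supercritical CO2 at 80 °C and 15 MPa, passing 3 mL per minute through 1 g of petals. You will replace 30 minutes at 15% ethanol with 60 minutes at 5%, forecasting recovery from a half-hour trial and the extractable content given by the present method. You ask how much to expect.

Your rigid part is the extractable content, which corresponds to the branching or the pinned zero. Only the rate can bend, so any shortfall will be interpreted as delay. Should the trial give 35% of your present yield, the model will promise about 60% after an hour. I would budget for nearer 40%.

Under conditions like yours, less ethanol can lower the level at which extraction stops, and the second half hour may add only a tenth. Retention in the plant matrix is a plausible but unproven reason. Other workers have mixed results, including weak conditions that almost catch up, so let your own petals decide.

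Run both conditions for at least an hour, collecting timed fractions, and calibrate the detector so that dilute late ones are counted properly. Plot cumulative yield per gram against solvent per gram, and give each curve its own plateau and rate. Then multiply the half-hour yield ratio by the gain that the 5% curve itself shows.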